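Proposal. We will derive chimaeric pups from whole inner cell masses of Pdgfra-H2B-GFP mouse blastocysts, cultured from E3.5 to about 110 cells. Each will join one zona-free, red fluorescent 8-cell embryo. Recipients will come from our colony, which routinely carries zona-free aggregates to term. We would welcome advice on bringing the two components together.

Review. Transfer without a zona is the obvious concern, but your colony's record answers it. I am more interested in the asymmetry of the piece being enclosed. When a tissue has an epithelium on just one side, leaving that side free can prevent enclosure, probably because polarised sheets do not overrun each other.

Here that side is the primitive endoderm. It is tempting to offer the host the epiblast, but the endoderm then persists on the exterior in place of trophectoderm. You would get cavities and implantation sites, and lose the litters.

Please specify that the endoderm face meets the blastomeres and the epiblast points away. Keep the partners separate in M2 containing 300 µg/ml phytohaemagglutinin until the green layer has been rotated towards the red host, then press them gently together. Rinse, and confirm their positions once they are in KSOM. Before transfer the next day, treat any aggregate with green endoderm on its outer surface as a failure.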